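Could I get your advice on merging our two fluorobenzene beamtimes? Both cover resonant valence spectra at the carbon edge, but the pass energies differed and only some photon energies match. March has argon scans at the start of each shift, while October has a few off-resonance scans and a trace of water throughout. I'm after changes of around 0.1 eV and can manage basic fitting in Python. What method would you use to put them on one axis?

I'd calibrate March on argon and October on water, then check that they agree on fluorobenzene itself. Avoid simply aligning resonant spectra on their first band, because resonant excitation changes the vibrational envelopes, and you could remove the very shifts you want.

For March, fit the argon 3p doublet at 15.760 and 15.937 eV to get an offset for each shift and pass energy. Interpolate in time if the offsets vary smoothly. For October, fit the sharp water line at 12.62 eV in each spectrum. Fluorobenzene overlaps it, so use a narrow Gaussian on a smooth local background, and check that changing the fit window doesn't move it. Where water is swamped, interpolate from neighbouring scans.

Next, check that October's off-resonance scans put the first band's origin near 9.20 eV. March is the weaker link, since argon at one photon energy misses both drift within a shift and monochromator errors elsewhere. Use repeated scans, or any background water, to estimate those. Failing that, overlay the isolated bands on their off-resonance counterparts at matched resolution. If one keeps its shape at every photon energy, check its peak against the same peak's off-resonance binding energy, bearing in mind that small shape changes can mimic drift.

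Align the photon energies separately, using the π* resonance in absorption scans or, failing that, integrated electron yield. Equal nominal energies may excite different parts of the resonance. Then broaden the sharper dataset with a Gaussian whose width is the quadrature difference of the two resolutions, estimated from argon and water. Rebin to a common grid of about 20 meV and normalise to the same valence area for shape comparisons. Check that the polarisation geometry matched too, since it affects band ratios.

Overlay the pairs whose corrected photon energies agree well within the photon bandwidth, and average only if their shapes match. Keep the rest as separate points in one series, labelled by run. Compare band centroids over fixed windows, using the disagreement between matched pairs to estimate your uncertainty. Around 0.03 eV is good enough for a 0.1 eV effect. If it exceeds 0.05 eV, measure changes within each run relative to a shared photon energy and compare those trends.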